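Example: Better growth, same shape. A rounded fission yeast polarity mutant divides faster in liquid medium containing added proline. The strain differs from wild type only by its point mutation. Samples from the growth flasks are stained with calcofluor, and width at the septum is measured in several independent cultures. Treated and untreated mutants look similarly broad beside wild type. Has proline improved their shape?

Most people would first subtract treated width from untreated width, and here that is correct. The comparison can mislead when cells express Lifeact-GFP, which may partly correct both groups and hide a treatment effect. These cells carry only the point mutation, and the stain was added after growth, so no reporter control is needed. Calculate the difference for each independent pair of cultures and report the mean with its confidence interval. If that interval excludes a meaningful narrowing, conclude that proline improves growth without measurably correcting width under these conditions.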